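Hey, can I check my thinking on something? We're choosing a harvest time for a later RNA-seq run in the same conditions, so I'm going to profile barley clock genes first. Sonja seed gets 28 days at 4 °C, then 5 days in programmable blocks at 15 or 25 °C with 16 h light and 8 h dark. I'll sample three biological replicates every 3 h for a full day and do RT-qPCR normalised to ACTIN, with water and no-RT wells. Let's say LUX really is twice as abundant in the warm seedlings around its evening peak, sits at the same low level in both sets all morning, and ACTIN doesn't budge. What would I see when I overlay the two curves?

With ACTIN steady, I expect the normalised values to follow LUX abundance directly. A twofold difference is about one PCR cycle at good efficiency, which is modest but ordinarily resolvable.

Could sampling every three hours miss it? The peak would have to be narrow enough to fall almost entirely between harvests. LUX rises and falls over several hours, so I'd expect one or two samples near the top. I might slightly underestimate the true maximum, but I should still see the separation.

I also wonder whether 15 and 25 °C represent the whole ambient range. The response might not be linear, so I wouldn't predict 20 °C from them. But your RNA-seq will use these same conditions, so that limitation has no bearing on the harvest time.

The remaining thing I'd watch is the plotting. Scaling each curve to its own maximum would erase the height difference, so I'd use one common calibrator for both temperatures.

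On that shared scale, you'd see two curves lying together at a low level all morning, separating as LUX rises later in the day, and reaching an evening peak about twice as high at 25 °C. They should then fall back towards their common baseline. At the peak, the warm samples' LUX-minus-ACTIN Ct would be about one cycle lower, and nothing in your assumptions implies a shift in timing. To capture this response by RNA-seq, I'd harvest both sets at the evening time point where the gap is clearest, since a morning harvest would show no LUX difference.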